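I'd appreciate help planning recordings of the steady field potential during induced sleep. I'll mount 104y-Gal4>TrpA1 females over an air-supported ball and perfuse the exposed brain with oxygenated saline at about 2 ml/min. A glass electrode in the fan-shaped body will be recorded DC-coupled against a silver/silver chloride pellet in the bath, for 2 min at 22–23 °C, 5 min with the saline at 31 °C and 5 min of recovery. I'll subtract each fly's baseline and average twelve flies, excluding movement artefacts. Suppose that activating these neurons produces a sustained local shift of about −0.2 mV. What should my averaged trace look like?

Let's draw what the amplifier measures: the tissue potential plus the difference between two electrode potentials. With DC coupling, a slow change at either electrode looks just like a sustained brain signal.

Our pellet sits in saline that warms by 8–9 °C, while the wire inside the glass electrode stays near room temperature. A silver/silver chloride electrode in saline shifts by roughly 0.3–0.6 mV per degree under these conditions. That gives us roughly 2–5 mV, against a signal of 0.2 mV. Even half a degree at the pellet could match the effect we want. The warmed pellet should become more positive, so with the usual polarity our recording goes negative, just as the expected response does.

Baseline subtraction removes only the starting offset. Averaging twelve flies preserves the artefact because it follows the heating in every fly, and excluding movement does nothing to it. Warming can also alter neural activity independently of TrpA1, which could plausibly contribute something comparable to our signal, although the electrode shift should be much larger.

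So we should expect a flat baseline, then a deflection of a few millivolts, probably negative, that follows the bath temperature, plateaus and returns during cooling. The −0.2 mV response will be buried within it and cannot be read from that average.

To recover it, we should move the pellet into a separate, constant-temperature reservoir connected by a saline-agar bridge, keep the pipette wire at constant temperature, and log the bath temperature. We then run the heating step with the tip in saline alone to check that the residual is well below 0.2 mV, and compare our flies with identically heated Gal4-only and UAS-TrpA1-only controls. That difference should reveal the sustained −0.2 mV shift. Optogenetic activation at constant temperature, with light controls, is another option.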